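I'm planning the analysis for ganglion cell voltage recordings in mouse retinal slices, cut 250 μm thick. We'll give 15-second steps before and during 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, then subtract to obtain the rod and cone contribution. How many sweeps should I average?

Your subtraction equates a suppressed input with a missing one, and whatever escapes suppression is a bias that averaging preserves. Some bacterial promoters keep expressing under saturating repressor, so models that assume silence get the floor wrong. Your floor is the drug trace. Any cone signal in it will be subtracted away, so a residual hyperpolarization would make an ON cell's depolarization look too large and an OFF cell's hyperpolarization too small.

In flat mounts, these drugs can spare OFF signaling, probably through GluK1 receptors, leaving sustained hyperpolarization and offset bursts. This varies between labs, may not show in population spikes, and needs checking in slices. Pilot a few cells before and after adding 1 μM ACET, comparing the last five seconds with baseline. If it removes a residual response, subtract the four-drug trace, and set your sweep count from the variability of that difference.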